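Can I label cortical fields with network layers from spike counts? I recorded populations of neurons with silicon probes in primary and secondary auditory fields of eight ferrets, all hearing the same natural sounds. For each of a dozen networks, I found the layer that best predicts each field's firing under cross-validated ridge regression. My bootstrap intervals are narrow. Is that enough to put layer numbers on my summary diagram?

A layer can contain everything needed to predict a neural population while being dominated by features that population ignores. Regression weights those features away, whereas representational similarity analysis (RSA) counts them against the layer. Neither is known to be the right test, and narrow intervals show only that one test repeats itself.

Add RSA for every ferret and field. Calculate one minus the Pearson correlation between population patterns for each sound pair, do likewise for each layer, and take the layer with the highest Spearman correlation to the neural values. Keep networks that beat a spectrotemporal filterbank on held-out sounds. Express winners as (index − 1)/(number of layers − 1), averaged over animals.

Now compute three correlations across network-field pairs: regression between separate halves of your ferrets, RSA between those halves, and regression against RSA. Low split-half values mean noise. Two high values and a much lower third mean metric dependence. The evidence for this gap comes from fMRI, so let these correlations tell you its size in spikes.

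Print a bare layer number only where the metrics coincide. Your diagram may end up showing just which field lies deeper under both.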